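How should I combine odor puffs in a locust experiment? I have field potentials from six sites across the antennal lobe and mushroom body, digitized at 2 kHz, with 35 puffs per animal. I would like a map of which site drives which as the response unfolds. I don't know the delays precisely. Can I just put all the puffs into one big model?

Best answer: Give every puff its own fit, then average the maps. At 2 kHz you need many lags, and a General Linear Kalman Filter fitted to all puffs together at the usual 0.02 adaptation can chase noise. It may predict your voltages beautifully while missing the real source.

Choose the order as your longest plausible delay times 2000, with the delay in seconds, erring slightly high. Start both adaptation constants between 0.02 and 0.05. From each puff's lag matrices, build A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). The influence of j on k, called squared partial directed coherence, is |A_kj|² / Σ_m |A_km|². Take its mean over puffs and your frequency band, and expect the peaks to run somewhat late.

One big model would need antialiased downsampling to about 500 Hz, which is risky with unknown delays, or constants near 0.001, which are less tested and forfeit its speed.

These values weren't established in insects, so vary the order and constants and see whether the direction of flow stays consistent with olfactory anatomy.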